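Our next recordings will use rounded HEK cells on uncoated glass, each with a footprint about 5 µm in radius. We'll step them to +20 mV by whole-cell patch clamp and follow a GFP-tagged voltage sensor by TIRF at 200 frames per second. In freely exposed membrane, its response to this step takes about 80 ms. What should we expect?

Membrane facing a coverslip is charged through the narrow space beneath it, which distorts kinetics if charging takes about as long as the response. Under a peeled oocyte it can take roughly 10 ms, hence the use of a conductive polyethylenimine cushion there.

But the delay scales with the square of the contact radius. Yours is forty times smaller than an oocyte's 200 µm, so for the same 5 nm gap it is 1,600 times shorter, or about 7 µs. Even a tenfold underestimate would be invisible beside your sensor.

Expect the familiar 80 ms response, and go ahead on uncoated glass.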